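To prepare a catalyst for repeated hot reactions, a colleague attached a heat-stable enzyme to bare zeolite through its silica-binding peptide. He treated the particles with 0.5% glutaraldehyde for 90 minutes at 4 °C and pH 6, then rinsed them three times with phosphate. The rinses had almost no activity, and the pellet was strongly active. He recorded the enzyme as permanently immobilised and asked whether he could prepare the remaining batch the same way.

Clean rinses and an active pellet arise whenever the peptide holds on through buffer washes, which it does without any crosslinker. His observations therefore cannot show that the attachment is permanent.

Bare zeolite offers no amines to glutaraldehyde. The enzyme stays for good only if it is tied to its neighbours in a network, and cold, mild acidity and sparse loading probably slow that process. Too little crosslinking is the larger risk here. Once challenged with an eluent, particles treated at 0.5% may hold only about half the activity of those treated at 10%, and even 3% can fall short.

He should revise the preparation as follows.

1. Load about 20 µg of enzyme onto 5 mg of zeolite and wash with 50 mM phosphate, pH 6.
2. Resuspend in 100 µL of 10% glutaraldehyde, made from 40 µL of 25% stock and 60 µL of buffer.
3. Rotate at 4 °C for 1.5 hours and give three 500 µL buffer washes.
4. Expose an aliquot to 1 M betaine, pH 6, three times for five minutes at room temperature. An uncrosslinked control should give up its enzyme.
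5. Compare the starting activity with that in the eluates and on the particles. Active eluates mean that more crosslinking is needed, whereas a shortfall in the total points to inactivation or hindered diffusion.
6. Follow repeated hot cycles with the real substrate. Keep the control, which may perform better in early cycles.

He should expect clumps tens of micrometres across, which are easier to recover but could limit substrate access. The evidence for 10% is narrow, and it is not a proven optimum. If he has enzyme to spare, he should span 0.5% to 10% and take the lowest concentration that stops elution while preserving activity. For a single batch, he should use 10%.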